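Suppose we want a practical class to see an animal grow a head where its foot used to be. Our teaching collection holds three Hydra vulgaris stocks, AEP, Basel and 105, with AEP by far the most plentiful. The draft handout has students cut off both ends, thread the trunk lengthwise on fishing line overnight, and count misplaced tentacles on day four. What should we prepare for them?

Prepare Basel, and add a second cut: after 12 hours on the line, remove the oral half. Otherwise expect few or no aboral heads, probably because the regenerating oral end regains its inhibitory power first. Why pass over our plentiful AEP? All three strains raise Wnt expression when impaled, but only Basel and 105 go on to build ectopic heads. That distinction rests on limited evidence from crosswise wounds, so rehearse the lengthwise version with AEP beside Basel if you hope to use both in class.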